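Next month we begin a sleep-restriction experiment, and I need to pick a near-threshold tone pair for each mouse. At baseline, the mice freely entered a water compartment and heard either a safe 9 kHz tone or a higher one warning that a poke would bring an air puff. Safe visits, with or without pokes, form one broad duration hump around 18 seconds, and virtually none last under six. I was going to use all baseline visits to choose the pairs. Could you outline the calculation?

Keep every visit, and give each mouse the frequency difference at which its baseline d′ crosses 1. Filtering by duration is useful when a separate peak of fleeting, pokeless entries suggests animals passing through without meaning to drink. Those entries inflate false alarms and would lead you to choose overly easy pairs. Your durations form a single hump with virtually nothing below six seconds, so there is no such peak to remove.

At each difference, take (visits without pokes + 0.5)/(visits + 1) for the warning tone to get H. Do likewise for that period's safe tone to get F. Then d′ = z(H) − z(F), where z converts a probability to a standard normal quantile. Interpolate between the differences on either side of 1.

Record the criterion, −[z(H) + z(F)]/2, and poke latencies as well, since sleep loss might alter willingness to respond. Before starting, present an easy pair again. Good performance will confirm that the mice were still following the task when they struggled with the closest tones.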